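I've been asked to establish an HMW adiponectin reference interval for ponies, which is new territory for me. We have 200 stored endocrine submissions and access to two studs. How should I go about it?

Build the interval from healthy ponies sampled for the purpose, starting at the studs. The stored submissions mostly come from suspected endocrine cases, so they would probably drag down the lower limit, which is the one that matters. The ASVCP reference interval guidelines are the standard to follow.

Set your criteria first: healthy adults, body condition about 4 to 6 out of 9, no laminitis history or marked crest, seasonally normal ACTH, and normal insulin, ideally after oral sugar. Exclude pregnant and lactating mares. Stud ponies share bloodlines and management, so add other yards if possible.

Draw the adiponectin sample before giving any sugar, after at least three hours without hay or concentrates. An in-feed glucose test can raise HMW adiponectin within two hours, too variably to correct for. Whether syrup does the same is uncertain.

Aim for 120 qualifying animals, sampled in one season with one tube type, and freeze aliquots at -80°C. Before running them, confirm the assay's precision, dilutional linearity and quantification limit with pony samples. Use one kit lot, with low and high pools on every plate.

Plot the results by stud, breed and sex, investigate outliers, and report the 2.5th and 97.5th percentiles with 90% confidence intervals. With 40 to 119 ponies, use the robust method, transforming skewed data first. The free Reference Value Advisor add-in for Excel does both.

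Then use the submissions recorded as resting samples to see where hyperinsulinaemic ponies fall against your interval. Bear in mind that it describes healthy ponies before feeding on your assay, and a cutoff for laminitis risk would need outcome data.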